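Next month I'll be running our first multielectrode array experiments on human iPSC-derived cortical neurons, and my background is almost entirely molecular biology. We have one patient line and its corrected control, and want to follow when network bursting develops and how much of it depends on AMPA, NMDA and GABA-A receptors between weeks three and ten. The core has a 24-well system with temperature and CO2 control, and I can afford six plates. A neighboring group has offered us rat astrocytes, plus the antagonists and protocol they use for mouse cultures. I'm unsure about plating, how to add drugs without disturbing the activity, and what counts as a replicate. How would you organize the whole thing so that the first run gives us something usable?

I'd use one plate as a pilot, started two or three weeks early, and spread the other five across three independent differentiations. Put both genotypes on every plate in mixed positions. Differentiations are your replicates and wells are subsamples, so analyze differentiation means or use a mixed model. Conclusions will apply to this one pair of lines.

Take the astrocytes, since they make bursting earlier and more reliable. Coat with 0.1% PEI, rinse thoroughly, dry, and spot about 50,000 neurons plus 10,000 astrocytes in 10 µL with laminin over the electrodes. Allow an hour to attach, well humidified, before adding medium. Compare that density with double in the pilot. Move to supplemented BrainPhys and change half two or three times weekly.

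Record for ten minutes twice weekly, after ten minutes of settling and always a day after feeding. Make network burst rate your main outcome, and set exclusions for poor coverage beforehand. NGN2 neurons often burst by weeks three to five, whereas conventionally differentiated ones may need eight or more.

Keep three plates, one per differentiation, drug free until week ten. Use the other two for exploratory dosing around weeks four and seven, since washout can alter later activity. Start with 10 µM NBQX, 50 µM D-AP5 or 10 µM gabazine in separate wells, alongside vehicle, giving three wells per treatment per genotype. Check these against the mouse protocol in your pilot. Gabazine may do little in NGN2 cultures unless you add interneurons.

For dosing, record a baseline, add 10 µL of warm 50-fold stock to 500 µL down the wall, wait ten to fifteen minutes and record again. Compare each well's change with the vehicle wells, and practice until vehicle barely disturbs them. Photograph the wells weekly too, because clumping or peeling can easily pass for a phenotype.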